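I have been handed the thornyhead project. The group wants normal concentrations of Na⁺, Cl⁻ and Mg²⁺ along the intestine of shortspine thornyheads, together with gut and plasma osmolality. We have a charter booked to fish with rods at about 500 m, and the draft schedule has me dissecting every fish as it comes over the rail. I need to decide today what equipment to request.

I need chilled tanks, because my samples could be altered before I touch a fish. Even without a swim bladder, minutes of towing can apparently drive seawater into the intestine. That would raise anterior Na⁺, Cl⁻ and osmolality and dilute Mg²⁺, and I would misread it as progressive absorption.

Provided they survive, I'll hold most fish at bottom temperature, sampling from about day nine over several weeks until values level off. Each gets at least four unfed, undisturbed days first. Those give my baseline, and the deck dissections describe freshly captured fish.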